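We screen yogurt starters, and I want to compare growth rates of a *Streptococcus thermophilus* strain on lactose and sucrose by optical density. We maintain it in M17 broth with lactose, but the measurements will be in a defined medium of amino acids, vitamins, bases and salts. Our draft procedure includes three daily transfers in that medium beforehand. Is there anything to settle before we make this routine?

Find out whether those transfers leave your strain genetically unchanged. In its relative *S. agalactiae*, defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights, so apparent acclimation can be selection. That evidence is narrow, and it may not carry over to your species or recipe.

Passage three independent cultures in M17 and three in defined medium. After passages one and three, amplify the *fabT* homolog from whole populations and compare Sanger traces with the stock. Look for substitutions, double peaks or overlapping sequence. If all remain wild type, your preculture is reasonable, although variants below about 15–20% and changes in other genes would be missed. If growth improves with transfer, return the cells to M17 and retest, since a persistent gain suggests mutation.

Until then, preculture in M17, harvest at mid-log phase, wash twice in sugar-free defined medium, and start the assay at OD600 0.05 alongside a no-sugar control. Fit log-linear growth after the first doubling or two, and check *fabT* in the starting and final populations.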